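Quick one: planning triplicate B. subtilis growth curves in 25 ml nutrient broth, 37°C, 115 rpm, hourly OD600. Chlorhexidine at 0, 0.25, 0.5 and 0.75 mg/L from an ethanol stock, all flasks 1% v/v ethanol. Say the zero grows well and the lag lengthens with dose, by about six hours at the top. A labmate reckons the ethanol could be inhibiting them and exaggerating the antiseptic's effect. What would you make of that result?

Let's start with what changes from flask to flask. Every culture gets 1% ethanol, including the zero, so as we move up the series only the chlorhexidine changes. That much ethanol is about 0.17 M, which might slow B. subtilis a little, though strong inhibition generally takes several percent. Whatever it does alone is already in our baseline, and that baseline grows well. To produce a graded delay by itself, the ethanol would have to rise with dose, and it doesn't.

We can give your labmate a stronger version of the argument. Both compounds disturb membranes, so ethanol might sensitise the cells to chlorhexidine, and a matched control wouldn't remove that interaction. But to overturn our reading, this mild exposure would have to turn an otherwise nearly harmless dose into a six-hour setback. Chlorhexidine is normally active against Bacillus at around a milligram per litre, so these doses need no help to explain the delay. A small shift in potency is possible, but ethanol accounting for most of the effect is unlikely.

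Now let's consider what we mean by lag. OD only shows us when the population becomes dense enough to detect. With a doubling time of roughly 30 to 40 minutes, six hours is nine to twelve doublings. We could get that from cells pausing to recover, or from about 99.9% dying and the survivors growing normally. Either would be a chlorhexidine effect, and we would only need early viable counts, with the antiseptic neutralised, if we wanted to distinguish them.

So we should read this as a real, dose-dependent delay caused by chlorhexidine, reaching about six hours at 0.75 mg/L. The vehicle control is the right one, and the plan can stand. We would report it as an increase in apparent lag in nutrient broth containing 1% ethanol.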